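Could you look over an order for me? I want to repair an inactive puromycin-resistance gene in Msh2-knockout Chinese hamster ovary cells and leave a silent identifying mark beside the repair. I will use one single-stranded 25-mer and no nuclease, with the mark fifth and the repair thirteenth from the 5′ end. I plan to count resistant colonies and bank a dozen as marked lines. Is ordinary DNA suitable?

It may be, but resistance will not tell you that the mark went in. In mouse embryonic stem cells without mismatch repair, only about one selected colony in ten keeps a change at your outer position. The oligo gets cut internally on the 3′ side of that change, so an end cap is no help. Hamster cells could do the same, and you need not identify the enzyme to find out.

1. Order two oligos, each with a locked nucleic acid at the repair base.
2. In one, place three phosphorothioates directly after the mark, joining bases 5–6, 6–7 and 7–8. In the mouse cells, this brings retention to about nine in ten.
3. Transfect them separately and count resistant colonies per cell plated, since a better share need not mean more marked colonies.
4. Sequence both sites in about 20 colonies per oligo.

Stay with the unprotected oligo if it keeps the mark. Otherwise, switch if protection clearly raises the marked share and yields your dozen, and bank the clones that show both changes.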